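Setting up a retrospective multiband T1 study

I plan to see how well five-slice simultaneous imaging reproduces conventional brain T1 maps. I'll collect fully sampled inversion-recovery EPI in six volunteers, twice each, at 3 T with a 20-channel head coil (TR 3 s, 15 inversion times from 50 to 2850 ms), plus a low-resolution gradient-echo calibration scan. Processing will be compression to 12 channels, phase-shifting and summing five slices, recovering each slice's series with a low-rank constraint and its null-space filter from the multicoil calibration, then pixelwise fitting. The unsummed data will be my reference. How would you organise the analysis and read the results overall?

A null-space filter captures the relationships between channels imposed by a slice's coil sensitivities. Signal from that slice satisfies those relationships, while signal from differently positioned, phase-shifted slices generally does not. The low-rank constraint adds the fact that recovery curves are combinations of a few temporal shapes.

Contrast changes dramatically across your inversion times, so could one filter fail at some of them? That would require the channel relationships to change, but inversion alters magnetisation, which every coil sees through the same sensitivity as before. One calibration covering the head therefore serves all 15 times. Relative error will rise near tissue nulls simply because little signal remains there.

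Process the reference and separated series with identical compression, coil combination and fitting, restoring polarity and allowing for the finite TR. Compare images first, using difference maps and error normalised to the whole series. Then compare T1 maps in white matter, cortex and deep grey matter, reporting bias and Bland–Altman limits with the volunteer as the independent unit. Treat CSF separately, since its long T1 is poorly constrained at this TR. Use the repeat scans to calculate each method's repeatability.

I would expect close tissue agreement, with more scatter centrally, where coil separation is weakest. Summing also combines five slices' noise, unlike a real simultaneous acquisition. Bias that is small relative to scan–rescan variation would show that the reconstruction preserves T1 at fivefold retrospective acceleration.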